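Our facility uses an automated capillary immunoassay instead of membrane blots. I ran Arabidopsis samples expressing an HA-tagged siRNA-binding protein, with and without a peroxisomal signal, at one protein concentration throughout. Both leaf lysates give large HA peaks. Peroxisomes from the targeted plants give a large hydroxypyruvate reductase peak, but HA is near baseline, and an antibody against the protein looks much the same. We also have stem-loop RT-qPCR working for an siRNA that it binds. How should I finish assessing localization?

Traces like these can arise because the peak records only the protein remaining in the organelle at harvest. An HA fusion may bring in RNA efficiently and still be scarce there, despite being plentiful in lysate. Degradation and export are possible but unproven explanations. Capillaries measure the same remaining pool as a membrane blot, and changing antibodies need not help, so your small peak cannot establish failed import.

Let RT-qPCR settle the question. Purify peroxisomes in parallel from fresh leaves of both lines, in biological replicates, and take RNA and protein from each preparation. Confirm that the siRNA is in both lysates and that the marker is recovered comparably. Accumulation of the siRNA only in the targeted line's organelles supports import, whatever the HA peak does.

Then stop using one concentration for everything. Assay the fusion in separate capillaries with more peroxisomal protein than you use for the marker, titrating within the instrument's working range and reporting both inputs. The evidence is too sparse to supply a standard ratio. If neither siRNA nor fusion appears, leave import unconfirmed and consider whether the signal is exposed.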